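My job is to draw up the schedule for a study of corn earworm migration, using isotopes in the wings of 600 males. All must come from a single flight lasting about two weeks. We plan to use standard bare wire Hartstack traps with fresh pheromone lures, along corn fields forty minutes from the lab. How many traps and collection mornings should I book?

Any answer rests on catch per trap per night, and I was about to treat that as fixed by the bait and the number of moths. But capture also depends on whether the animal can find the device, and one that follows an odor may be using its eyes as well. An inconspicuous trap then takes fewer of those available. Bare wire in front of corn is inconspicuous, so a schedule built on it would probably demand extra traps, or more nights than the flight will give me.

These males appear to locate traps partly by brightness, even after dark, and white cheesecloth on a wire cone increases the catch. What I can't work out at my desk is the multiplier. It may be around one and a half or several times that, and nobody knows why it varies.

So I'll schedule a pilot before the main flight. Half the traps get white cheesecloth over cone and collector, tied separately, with matching layers and open entrances. Each goes in a block with a bare trap and an identical lure, and they trade places nightly. I'll compare their shares of each block's nightly total alongside the raw counts. Then I'll divide 600 by a cautious nightly catch for wrapped traps to get the trap-nights to book, adding a margin because moth numbers will change and isolated traps may perform differently.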